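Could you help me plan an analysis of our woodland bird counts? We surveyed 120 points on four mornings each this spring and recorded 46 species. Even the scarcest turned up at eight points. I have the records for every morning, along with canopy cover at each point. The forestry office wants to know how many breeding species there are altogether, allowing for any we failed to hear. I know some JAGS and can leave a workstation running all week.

The standard plan is to fit a data-augmented occupancy model and run it until R-hat for richness settles, but yours might not settle all week. In JAGS with a Beta(0.001, 1) inclusion prior, nearly complete surveys can leave the inclusion indicators almost immobile, giving R-hat from above 1.5 to infinity. Sparse surveys usually mix better, though their estimates are broad and often too high.

1. Run a pilot with that prior, canopy cover, and normal priors of SD 2.25 on logit-scale community means. Add all-zero species up to the regional breeding list's total.

2. Average [1 − ψ(1 − (1 − p)^4)]^120 over the fitted distributions of occupancy ψ and detection p. With your scarcest bird at eight points, I expect this missed fraction to be tiny.

3. If so, judge hyperparameter convergence separately. Start chains with different numbers of unseen birds included, and view each richness trace.

4. Tell the office if chains stay stuck, particularly at 46, where they look deceptively precise.

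5. Compare alternative priors and covariates, and acknowledge that nearly undetectable birds remain possible.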